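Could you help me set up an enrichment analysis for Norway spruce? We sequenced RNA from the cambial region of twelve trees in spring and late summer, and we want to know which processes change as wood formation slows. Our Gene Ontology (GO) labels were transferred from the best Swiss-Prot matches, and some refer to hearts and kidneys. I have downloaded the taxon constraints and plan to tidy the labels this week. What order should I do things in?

Start by building a list of allowed terms from plant evidence. Deleting forbidden terms with their descendants and regulatory terms could remove the biology you are studying. Regulation of vasculature development is used for plant genes, even though the process it regulates has been restricted to vertebrates.

1. Gather experimentally supported terms from all green plants. Spruce alone would miss many ordinary functions.
2. Include terms constrained to plants, even those without annotations.
3. Add their ancestors, logging which term introduced each.
4. Flag and count conflicts with the constraints, then read the annotations behind each one. Spend most of your effort here. Keep real plant processes regardless of what sits above them, and keep effects on other organisms if defence matters to you. Drop records that look like computational predictions under manual evidence codes, and regenerate the ancestors.
5. Expect valid terms to bring in a few animal ancestors, such as circulatory system development. You can follow only "is a" and "part of" links, or leave those ancestors in the graph but hide them in reports. Both remedies are sensible but untested, so inspect what they change.
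6. For each spruce label outside the list, climb every path and take the most specific allowed ancestor on each. You may get several. Store the original beside them, and regard them as hypotheses.
7. Account for every experimentally supported annotation you removed, and trace remaining animal terms to their source records. Look through the excluded terms for plant functions nobody has annotated, and restore those you need.

Run the enrichment with the same revised labels for your changing genes and your background. You should retain more detail than a GO slim would give, although a slim is enough for an overview. The labels have not been shown to become more accurate this way, so check against held-out experimental annotations before claiming that.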